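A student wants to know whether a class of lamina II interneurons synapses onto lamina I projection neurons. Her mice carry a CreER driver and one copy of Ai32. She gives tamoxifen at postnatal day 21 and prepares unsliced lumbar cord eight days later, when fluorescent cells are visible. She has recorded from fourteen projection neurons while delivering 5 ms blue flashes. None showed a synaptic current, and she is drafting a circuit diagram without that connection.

A flash normally reveals a synapse only if it fires the presynaptic cell. After tamoxifen, photocurrent grows for weeks, probably because opsin accumulates slowly. Expect something like ten picoamperes at one week and over a hundred at three.

The membrane charges as a resistor and capacitor in parallel, so current I lasting time t gives ΔV ≈ I × R × (1 − exp(−t/τ)). With input resistance R = 1 GΩ and time constant τ = 30 ms, 10 pA for 5 ms yields only 1.5 mV. Her interneurons could therefore glow without ever firing, leaving connected targets silent.

She should repeat the experiment at least three weeks after tamoxifen, inducing at postnatal day 14 if she needs five-week-old tissue. That interval rests on one driver, so she should plot her own peak photocurrents (500 ms light, −70 mV) against days since induction. Next, she should count spikes from rest at 0.1, 2 and 10 Hz, because even well-expressing populations differ. Absent responses become informative only at a rate her interneurons reliably follow.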